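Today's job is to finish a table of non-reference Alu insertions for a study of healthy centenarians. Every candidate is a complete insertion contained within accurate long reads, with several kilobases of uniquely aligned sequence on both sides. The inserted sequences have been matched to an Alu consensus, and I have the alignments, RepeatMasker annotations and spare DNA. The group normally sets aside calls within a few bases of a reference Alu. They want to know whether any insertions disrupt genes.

The main thing is to confirm that the reads at each site agree on the inserted sequence and its position, and then apply our usual small pad. I see no reason for wider exclusions here.

I would need them if insertions were being inferred from mates or read ends that matched the consensus. Reads from 7SL RNA loci can then masquerade as Alu, their descendant, and an Alu-only mask misses them, so candidates within 200 bp of 7SLRNA annotations have to go. Calls based solely on pairs also need about a fragment length of padding around reference Alus, because oddly sized fragments look discordant. Long split reads don't need that padding.

But each of my candidates is spanned from one unique flank to the other. A resident 7SL gene or Alu simply aligns to its own place in such a read and contributes no extra sequence. Nothing is inferred from the spacing of mates, either. Broad masks would only throw away good calls.

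So I'll proceed as normal.

1. I'll check agreement among the supporting reads and merge records of the same event across donors.
2. I'll set aside calls within the customary few bases of reference Alus, where the exact placement can be ambiguous, and leave other repeats unmasked.
3. I'll intersect the rest with gene annotations and look at the alignments for every coding hit.
4. I'll send a random selection for PCR and take the fraction of interpretable assays lacking the insertion as the false discovery estimate.
5. I'll have the coding hits tested as a separate batch, since they are rare and our conclusions hang on them.
6. I'll estimate sensitivity from recovery of independently validated insertions in these donors, if any are available, and otherwise state that it is unmeasured.

The table can then go out with the standard filter.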